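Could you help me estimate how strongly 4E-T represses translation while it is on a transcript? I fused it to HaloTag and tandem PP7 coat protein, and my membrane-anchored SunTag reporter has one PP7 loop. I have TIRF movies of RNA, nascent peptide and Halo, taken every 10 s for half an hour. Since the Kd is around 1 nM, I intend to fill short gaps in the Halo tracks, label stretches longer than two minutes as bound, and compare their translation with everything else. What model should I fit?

Before fitting anything, rebuild the bound category. Tandem PP7 coat protein usually occupies a loop for only about 3 to 4 s in cells, with repeated rebinding. Your filled tracks would string together different molecules and empty periods, while many transcripts that do receive 4E-T would land in the comparison group.

1. Establish the fusion's own dwell, since that expectation rests on limited evidence and 4E-T could alter it. Use the one-loop reporter, about 1 nM far-red ligand and 100 ms exposures. Start at 0.25 s per frame and adjust to a tenth of the mean dwell or less.

2. Divide these traces into on and off periods with minimal bridging. Fit the on-times, accounting for the detection limit and truncated tracks. Off-times depend on labelling and free protein concentration, so they will not give you an affinity directly.

3. Find out why spots vanish. Vary laser power severalfold and try a loop that binds about ten times more weakly. If only the mutation appreciably shortens visits, and the RNA stays visible, treat losses as dissociation.

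4. Classify transcripts in different movies. Use roughly 100 nM ligand, with 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. A transcript is a recruiter if it colocalises for 8 s or longer even once. Keep cells with more than 15 mRNAs. Expect about half to qualify, and nearly none without the loop. Keep this filter out of step 2, where it would discard around nine visits in ten.

5. Compare SunTag intensity between recruiters and non-recruiters within each cell, including loopless and effector-free controls. Some negatives may have misfolded loops, while others simply had no long visit.

Report the result as repression under intermittent recruitment, because the positive fraction is not time occupied. Extra loops would raise recruitment, but their steady signal can conceal overlapping visits, so calibrate single molecules against one-loop brightness.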